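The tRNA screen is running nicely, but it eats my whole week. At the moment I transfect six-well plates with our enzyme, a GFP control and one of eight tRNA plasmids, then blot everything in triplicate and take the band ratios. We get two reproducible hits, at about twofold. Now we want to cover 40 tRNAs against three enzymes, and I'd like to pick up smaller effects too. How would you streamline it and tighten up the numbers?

I'd move to a 96-well luminescence assay and keep blots for confirming hits. Tag each enzyme at the C terminus with HiBiT, so that you add lytic reagent, wait ten minutes and read full-length product. Check first that your two hits still give at least the same response with the tag when normalized the same way.

Before scaling up, look at the raw GFP values on your existing blots. GFP is translated from the same tRNA pool, so a tRNA that raises it can hide a hit, and one that lowers it can create one. You can't rule this out from its sequence: in HEK293, the scarce tRNA-Thr(UGU) can raise codon-optimized GFP, which barely uses the matching codon. I'd normalize to cell number with a fluorescent viability reagent such as CellTiter-Fluor, and track GFP separately to flag poor transfections and its own response to each tRNA.

For HEK293 or similar cells, start with 15,000 per well in white, clear-bottom plates. Transfect 100 ng of DNA per well, roughly 20 ng enzyme, 10 ng GFP and 70 ng tRNA, and read at 24 to 48 hours. Array the tRNA plasmids at one concentration in a stock plate, then reverse transfect using master mixes and a multichannel. Prepare all the DNA the same way, since prep quality can mimic a small effect.

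One enzyme fits in the inner 60 wells: 40 tRNAs, eight empty vector controls, four wells of each known hit and four untransfected blanks. Fill the edges with PBS. Duplicate plates for three enzymes make six plates per run, or roughly a day of hands-on work.

Do three runs on separate days with different layouts. Calculate log2 changes against each plate's empty vector wells, treat each run as one replicate, and control the false discovery rate. A pilot plate of controls will show your noise, but around 1.3-fold is a reasonable goal. Confirm hits with fresh DNA, a dose series and a blot normalized to total protein.

If tagging disturbs the enzymes, use an in-cell western with your existing antibodies. A plate-based activity assay is better still if functional enzyme is what you care about.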